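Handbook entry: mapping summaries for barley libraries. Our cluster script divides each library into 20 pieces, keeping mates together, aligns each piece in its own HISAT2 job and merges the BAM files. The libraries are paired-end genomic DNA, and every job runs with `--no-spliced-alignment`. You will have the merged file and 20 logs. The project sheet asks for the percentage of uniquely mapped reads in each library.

1. Check the alignment mode. In default RNA-seq runs, HISAT2 learns splice sites that appear to reveal extra placements, so separate chunks make some multimapped reads look unique. Here spliced alignment is off, so no junctions are learned and that cause is absent.
2. Confirm that all 20 jobs finished, because a failed job loses reads.
3. Divide summed unique reads by summed input reads and multiply by 100. Summing first gives unequal pieces their proper weight.
4. Enter that percentage as usual. It needs no adjustment or unsplit control.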